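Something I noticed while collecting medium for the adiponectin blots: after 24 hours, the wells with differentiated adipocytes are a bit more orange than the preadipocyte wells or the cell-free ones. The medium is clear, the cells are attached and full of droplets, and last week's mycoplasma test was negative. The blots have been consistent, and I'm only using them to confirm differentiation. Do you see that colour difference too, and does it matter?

Yes, that colour difference is normal with differentiated adipocytes, and it doesn't matter for what you're doing. Phenol red shifts from red towards orange as the pH falls, and adipocytes release plenty of lactate, particularly in high-glucose medium with insulin. They acidify it faster than preadipocytes do, while the cell-free wells have nothing making acid at all.

Clear medium, attached cells full of droplets and a recent negative mycoplasma test all point to a healthy culture. A small pH shift over 24 hours won't affect whether you detect adiponectin, and your consistent blots bear that out, so carry on with the same feeding and collection schedule.

I'd only change something if the medium started turning properly yellow between feeds. In that case, add about a quarter to a half more medium or feed a day sooner, keeping the collection volume the same across the wells you compare. Add it gently down the wall, since lipid-laden cells lift easily.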